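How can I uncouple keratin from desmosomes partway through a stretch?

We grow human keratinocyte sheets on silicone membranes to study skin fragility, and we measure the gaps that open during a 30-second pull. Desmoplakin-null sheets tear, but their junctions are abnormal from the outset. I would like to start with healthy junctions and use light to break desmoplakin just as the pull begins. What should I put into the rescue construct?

Express desmoplakin as two chains, divided at a site that tolerates insertions. End the N-terminal piece with mCherry–AsLOV2 carrying V416L, and begin the other with Zdk2–YPet. They associate in darkness and let go in blue light. The mutation matters because it slows reassociation roughly threefold, so connections stay open between flashes.

A covalent PhoCl or PhoCl2c insert sounds sturdier, but pulling on it is no assurance of timely release. An intact sheet could then simply mean that nothing disconnected.

To judge whether the unlit pair will last, calculate survival as exp(−t/lifetime). The lifetime at 16 pN is about 75 seconds, so roughly two thirds of the bonds would outlast your pull at that load. Your actual load is uncertain, so test unlit rescued sheets, and check that neither chain rescues alone.

Deliver repeated 458 nm pulses from about 3 mW/cm², with four scan iterations, while viewing at 514 and 561 nm. Avoid 488 nm, and include an illuminated light-insensitive control. Keep the stretch in the protocol, because disconnected junctions can look normal until pulled.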